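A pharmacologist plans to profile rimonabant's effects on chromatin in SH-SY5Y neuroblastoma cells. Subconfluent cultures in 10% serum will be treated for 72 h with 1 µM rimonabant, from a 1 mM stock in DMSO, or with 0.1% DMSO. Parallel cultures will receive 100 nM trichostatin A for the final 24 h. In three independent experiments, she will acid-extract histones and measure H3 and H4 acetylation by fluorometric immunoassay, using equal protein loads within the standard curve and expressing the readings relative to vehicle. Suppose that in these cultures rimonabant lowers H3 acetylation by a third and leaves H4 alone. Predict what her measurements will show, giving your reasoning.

Let's follow the acetyl groups from the cell to the plate reader. In culture, we might worry that three days of DMSO shifts their baseline. But diluting the stock a thousandfold gives 0.1% DMSO, exactly matching the vehicle. Only a strong interaction with the drug would distort the comparison, and DMSO's marked chromatin effects generally need roughly ten times that concentration.

At harvest, deacetylases could strip the marks, especially once trichostatin A is washed away. Cold, quick handling with butyrate limits this, and acid then stops the enzymes. Acetyl-lysine survives the extraction, and histones dissolve whether acetylated or not, leaving DNA and most other proteins in the pellet. Some histone stays behind too, but we have no reason to expect selective loss of acetylated H3.

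At loading, equal protein corrects for any difference in cell number. Other basic proteins come along, but they would have to dilute the histones by half again to mimic this drop, and H4 would then fall too. Finally, reading within the standard curve preserves the proportions.

So we expect rimonabant to give H3 acetylation of about 0.67 times vehicle and H4 acetylation of about 1.0. Trichostatin A should raise both clearly, confirming that the assays respond.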